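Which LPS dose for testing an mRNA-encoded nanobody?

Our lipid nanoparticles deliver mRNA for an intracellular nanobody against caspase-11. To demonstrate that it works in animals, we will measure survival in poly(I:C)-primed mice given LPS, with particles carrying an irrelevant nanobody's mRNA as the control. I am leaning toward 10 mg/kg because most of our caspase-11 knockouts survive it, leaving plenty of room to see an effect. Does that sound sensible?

Let *Tlr4*−/− mice decide the dose. Priming doesn't guarantee that lethality bypasses TLR4, so at 10 mg/kg anything weakening that receptor's signaling could mimic a working nanobody. Find the minimum challenge that consistently brings primed *Tlr4*−/− animals to humane endpoints, following them past two days. Try roughly 25 mg/kg in PBS and adjust, as that number may not transfer between colonies or lots. Your caspase-11 knockouts should still outperform wild types, though perhaps just one in four will live. Accept the smaller effect, and check that your particles also protect mice lacking TLR4.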